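Calcium imaging aims to estimate how often neurons fire from the light they emit. In hippocampal slices, however, cells expressing the activity gene Fos produce less signal for each spike, for reasons unknown. Analysed alike, their neighbours probably gain an unearned advantage in apparent firing.

The general difficulty is that a result depends on two quantities and is attributed to one. More data merely make the misattribution more precise.

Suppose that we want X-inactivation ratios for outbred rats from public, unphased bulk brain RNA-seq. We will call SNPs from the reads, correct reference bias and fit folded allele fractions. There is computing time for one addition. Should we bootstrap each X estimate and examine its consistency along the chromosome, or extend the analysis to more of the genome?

Here again a single output is assigned to a single source, so samples with a strong second source will be overrated.

| Role | Imaging | Rat survey |
|---|---|---|
| Wanted | Firing rate | Share of cells using one X |
| Observed | Fluorescence | X allelic ratio |
| Also contributes | Signal per spike | Imbalance across chromosomes |

The resemblance is one of reasoning only. Certain public rat samples are broadly imbalanced, perhaps from contamination or pooling, and bootstrapping could lend confidence to a false finding of skew.

Choose the extension, because a tight, consistent X imbalance can occur without skewed inactivation. Select the two autosomes whose lengths are nearest the X's. Process them identically in each sample, with ten reads per allele, the deepest SNP per gene and at least ten SNPs per fit. If either folded estimate reaches 0.60, reject that sample. Otherwise, treat its X value as an approximate cell fraction.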